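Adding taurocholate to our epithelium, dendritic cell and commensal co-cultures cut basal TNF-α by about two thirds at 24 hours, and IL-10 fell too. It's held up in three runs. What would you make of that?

With both cytokines down, I'd suspect that the dendritic cells are receiving less stimulus or are less able to respond. Three runs make the effect credible, but a specific anti-inflammatory shift would more typically spare IL-10.

I'd consider these explanations, in order:

1. Taurocholate has changed the bacterial stimulus. Strains with bile salt hydrolase release cholate, which inhibits many commensals. Compare endpoint counts for each strain and repeat with killed bacteria. If suppression disappears, it depends on live bacteria, and you should match bacterial loads before interpreting it.

2. The dendritic cells are fewer or damaged. Bile acids can reach them through a leaky monolayer or by active transport across ileal cells. Check barrier integrity and absolute live dendritic cell counts, since percentages miss lost cells. If either falls, lower the dose.

3. Bile acid signalling is dampening activation. TGR5 suppresses TNF-α through cAMP, but taurocholate is a fairly weak agonist. This becomes more plausible if a strain such as Clostridium scindens is making deoxycholate, so measure basal bile acids by LC-MS.

4. The assay is under-reading. This is less likely, but easily checked by spiking cytokine standards into treated basal medium. Dilute the samples or match the standard matrix if recovery is poor.

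The most useful next experiment is dendritic cells alone with 10 to 100 ng/mL LPS, plus a taurocholate series spanning your basal concentration, or roughly 10 µM to 1 mM if that is unknown. Include R848 as a second stimulus, because bile salts can disperse LPS and weaken it. Read TNF-α at 6 hours, then both cytokines, CD86 and viability at 24. Suppression of both responses in healthy cells supports direct signalling, which you can follow up with TGR5 knockdown. No effect points towards the bacteria or epithelium, so omit each in turn.

Meanwhile, run IL-6, IL-8 and IL-12p40 on any frozen supernatants. A uniform fall favours lost cells or stimulus, while a selective one makes regulation worth pursuing.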